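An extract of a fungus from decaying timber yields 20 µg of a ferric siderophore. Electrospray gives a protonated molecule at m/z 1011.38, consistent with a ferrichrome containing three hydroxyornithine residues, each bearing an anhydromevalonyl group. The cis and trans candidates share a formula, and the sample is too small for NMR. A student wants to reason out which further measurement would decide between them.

Isomers share a mass, so discrimination requires different fragmentation pathways. These emerge after iron removal, whereas the complexes fragment similarly. Treatment with 8-hydroxyquinoline replaces iron with three hydrogens, giving 1011.38 − 52.91 = 958.47. Fragment that protonated ion.

Trans ligands expel internal hydroxyornithine while retaining every acyl group, so 958.473 − 130.074 gives a strong 828.399. Cis ligands mainly shed acyl groups, so 958.473 − n × 112.052 gives 846.42, 734.37 and 622.32. Their weak 828.410 reflects acyl plus water loss.

This preference is unexplained and thinly tested, so check intermediate patterns against standards.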